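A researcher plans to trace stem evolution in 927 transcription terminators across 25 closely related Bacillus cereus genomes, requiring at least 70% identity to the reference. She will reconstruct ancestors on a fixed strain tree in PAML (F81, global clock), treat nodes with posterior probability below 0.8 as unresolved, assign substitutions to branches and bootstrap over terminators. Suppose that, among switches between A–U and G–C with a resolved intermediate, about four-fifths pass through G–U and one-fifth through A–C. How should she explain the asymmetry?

Let's draw both routes. From A–U, changing A to G gives G–U, while changing U to C gives A–C. Each route then reaches G–C through the other change, so both use the same two transitions in opposite order.

F81 was built for independently evolving sites and does not distinguish transitions from transversions. Stems violate its independence assumption, so could it manufacture the asymmetry? It knows nothing about pairing, and it underestimates transitions on both routes. With closely related genomes, most resolved intermediates will also be supported by bases seen in living strains. We may miss brief intermediates, but a fourfold preference created by reconstruction is unlikely.

We also need mutation to be roughly symmetric between strands. From G–C, a C-to-T change gives G–U and a G-to-A change gives A–C, and these are the same mutation on opposite strands. Transcription and replication can skew their rates, but we would need about a fourfold skew across both switching directions. Such biases are usually nearer twofold or less, so they could contribute without explaining the whole result.

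Terminators act as RNA, where G–U forms a wobble pair that largely preserves the stem, while A–C disrupts it. She should therefore attribute the asymmetry mainly to weaker selection against G–U, which persists longer and is more likely to be observed and to acquire the second change. The four-to-one figure describes switches with resolved intermediates, and does not show that G–U is fully neutral.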